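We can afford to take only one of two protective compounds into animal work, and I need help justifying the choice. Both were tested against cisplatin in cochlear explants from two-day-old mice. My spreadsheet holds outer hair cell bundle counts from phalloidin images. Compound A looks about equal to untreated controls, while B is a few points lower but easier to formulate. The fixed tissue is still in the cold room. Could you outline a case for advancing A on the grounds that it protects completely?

Hold the decision until you know that those bundles have cells under them. Cisplatin can decapitate hair cells, leaving phalloidin-positive bundles without bodies. The resulting overcount can be several percent, about the size of A's lead. If the compounds leave different proportions of remnants, their ranking could change, and complete protection could prove partial.

1. Restain the stored tissue for myosin VIIa alongside phalloidin. Include both compounds, cisplatin alone and untreated controls.
2. Choose equal lengths at corresponding sites, for instance 220 μm at 20% of the distance from either end. Evaluate the sites separately, since damage and protection may vary along the cochlea.
3. Collect stacks from the stereocilia through the cell bodies, and follow each bundle down plane by plane. A cuticular plate is no proof of a body, and a projection can superimpose the cell next door.
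4. Record bundles with bodies, bundles lacking bodies and bodies lacking bundles. Base the ranking on the first category. Show the third separately, as those cells may still be living.
5. Express intact survival as 100 × the group's mean intact count / the untreated mean intact count.
6. Find each group's d, the share of bundles lacking bodies. Bundle-based survival × (1 − d for that treatment) / (1 − d for controls) gives intact survival and shows how far the spreadsheet was off.

Advance A if its lead persists beyond the variation among explants. If the two are indistinguishable, B's easier formulation is a fair deciding factor.

Should restaining fail, describe your results as bundles remaining relative to control, note that they may modestly overstate survival, and drop the claim of complete protection. No standard correction is well enough established to substitute for measurement. In either case, intact cells in neonatal cultures do not establish function, lasting survival or protection in an adult animal.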